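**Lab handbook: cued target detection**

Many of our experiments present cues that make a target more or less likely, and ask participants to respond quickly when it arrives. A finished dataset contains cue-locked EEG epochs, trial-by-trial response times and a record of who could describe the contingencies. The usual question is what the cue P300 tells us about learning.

Run both comparisons below before calling a P300 difference knowledge, since plain averages mix knowing a cue with using it.

1. Pair each person's high- and low-probability trials within 5, 10 and 15 ms of response time, and average high minus low amplitude. This equates behaviour.
2. Among high-probability trials, compute fastest-third minus slowest-third amplitude. This equates the cue.
3. If only step 2 reproduces the difference, report cue use and test knowledge separately, because learners who do not prepare can score zero.
4. Check this in every dataset, because other labs' findings vary.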